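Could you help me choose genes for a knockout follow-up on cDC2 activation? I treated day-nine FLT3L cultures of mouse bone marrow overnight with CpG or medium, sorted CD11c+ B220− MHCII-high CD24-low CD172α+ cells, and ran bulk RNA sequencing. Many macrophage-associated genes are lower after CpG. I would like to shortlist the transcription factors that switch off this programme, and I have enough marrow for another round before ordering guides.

The standard move is to infer regulators from the downregulated genes, but those genes may never have been switched off in cDC2s. Roughly half of your untreated gate could be CD115+ CX3CR1+ DC precursors, which carry macrophage-like transcripts, capture antigen readily and prime weakly. Overnight CpG depletes them, so a change in composition can look like repression.

Spend your remaining marrow on a new sort. Add CD115, CX3CR1 and CD83, working on ice to protect CD115. Within your existing gate on live singlets, use fluorescence-minus-one controls to identify CD115− CX3CR1− cDC2s. Collect their CD83− immature and CD83+ mature fractions separately, plus double-positive precursors where numbers allow. Record all three frequencies in both conditions, because CpG also raises the mature share.

Next, compare CpG with medium within matching subsets, and build your shortlist from changes that persist there. Genes expressed mainly in precursors and unchanged within cDC2s are poor grounds for ordering guides. Label your existing libraries "cDC2-gated cells".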